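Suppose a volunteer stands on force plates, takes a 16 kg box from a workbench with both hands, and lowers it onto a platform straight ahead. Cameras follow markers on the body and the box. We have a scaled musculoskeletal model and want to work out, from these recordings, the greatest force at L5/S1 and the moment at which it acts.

Begin with the forces on the box. Let m be its mass, a its acceleration, g the gravity vector, S the surface reaction and H the force from each hand. Newton's second law gives ma = 2H + mg + S. Each hand feels the opposite of H, so

F = −(m/2)(a − g) + S/2.

The familiar expression F = −(m/2)(a − g) therefore assumes that S is zero. That is true in mid-air, but S fades gradually at pickup and builds gradually at placement. Markers cannot reveal it. Dropping S burdens the model with weight the surface is carrying, just when spinal load tends to peak. Peaks can consequently be up to about 25% too high and displaced towards the transfers.

The force plates register only the load the person really bears. The model must reconcile the mismatch with an artificial force at the pelvis, called the residual. These facts lead to the procedure.

1. When peak size or timing matters, measure hand loads with six-axis handle load cells, simultaneously with ground reactions. Use box markers to transform forces, moments and application points into laboratory coordinates. Apply them throughout the cycle without adding box mass, which would count it twice.
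2. Otherwise, locate pickup and placement from the box's vertical trajectory, remembering that S may persist after movement begins.
3. Quarter the handling phase and extract early and late peaks separately. Regard those in the outer quarters as provisional.
4. Require peak and root-mean-square vertical pelvis residuals below 5% of peak and root-mean-square net external force, respectively. The peak matters most, because averaging dilutes a short error. Distrust spinal loads at any spike.
5. Report mid-phase loads more confidently, without presenting them as the maximum. Label unverified transfer peaks as uncertain in size and timing, and probably high. Validate them before applying injury limits or tuning devices.

This derivation assumes symmetry and supplies no correction factor. Evidence on the error's size is thin and inconsistent across labs, so check it with your own instrumented lifts.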